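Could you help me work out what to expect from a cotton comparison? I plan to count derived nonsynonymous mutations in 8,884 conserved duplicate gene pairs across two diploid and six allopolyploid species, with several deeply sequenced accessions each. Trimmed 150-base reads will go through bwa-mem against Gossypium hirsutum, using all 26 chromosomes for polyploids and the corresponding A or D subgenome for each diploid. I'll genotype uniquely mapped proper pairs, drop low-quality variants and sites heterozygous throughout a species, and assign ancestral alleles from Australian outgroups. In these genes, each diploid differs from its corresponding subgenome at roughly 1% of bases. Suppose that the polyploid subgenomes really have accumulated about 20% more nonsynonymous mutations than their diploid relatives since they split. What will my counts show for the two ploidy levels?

Let's start with whether a diploid read can find its place on the G. hirsutum reference. If it can't, we lose diploid variants and inflate the polyploid excess. At 1% divergence, we expect about 1.5 mismatches per 150-base read, which bwa-mem handles easily. To create a 20% gap, we would have to lose about one in six diploid mutations. In conserved, deeply sequenced coding regions, losses should be roughly a few percent at most, mainly around indels and unusually divergent patches.

Next, we might lose or misplace polyploid reads because the A and D copies resemble each other. But they differ at roughly a few percent of bases, so most read pairs span several distinguishing sites. Dropping sites heterozygous throughout a species removes much of the remaining cross-mapping, and comparing only sites callable in both groups keeps the denominators equal.

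Now let's draw the tree. The Australian outgroups branch off before each diploid separates from its subgenome, so some derived alleles are shared by both. These add equally to each count. If, for illustration, we have 100 shared mutations, followed by 100 in the diploid and 120 in the subgenome, the totals differ by only 10%.

So we should see the real excess, with each polyploid subgenome carrying more derived nonsynonymous mutations than its diploid relative. Comparing A with A and D with D, we expect about 1.2 times as many among mutations arising since the split, and a smaller ratio if we leave the shared ones in. Reference bias is unlikely to change that.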